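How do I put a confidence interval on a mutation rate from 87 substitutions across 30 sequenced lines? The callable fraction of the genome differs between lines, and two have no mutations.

Use an exact Poisson interval on the total count. For 87 substitutions, the 95% limits are about 69.7 and 107.3.

- For each line, multiply callable sites by generations, then sum across all 30. Double the sites for diploids, and count only mutations within callable regions.
- Divide 87 and both limits by that sum to get the rate per site per generation. The interval is 0.80 to 1.23 times your estimate.
- Keep both zero lines. With a mean of 2.9 mutations, you'd expect one or two.
- Check for overdispersion using a Poisson regression with log(sites × generations) as the offset. If Pearson's chi-squared divided by 29 exceeds about 1.5, report a quasi-Poisson interval or bootstrap whole lines instead.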